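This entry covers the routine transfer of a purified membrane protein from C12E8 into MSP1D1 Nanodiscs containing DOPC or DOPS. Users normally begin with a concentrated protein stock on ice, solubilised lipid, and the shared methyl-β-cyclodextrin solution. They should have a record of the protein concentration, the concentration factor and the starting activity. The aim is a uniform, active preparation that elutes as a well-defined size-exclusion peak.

A hurried preparation on ice can wrongly suggest that a protein reconstitutes poorly. With cyclodextrin, cold assembly itself gives fewer, less uniform discs, even from fluid lipids.

1. Total the C12E8 (mM = 18.6 × percent w/v), including lipid stock and concentrated micelles, because this sets the cyclodextrin dose.
2. Mix about eight scaffolds per protein without glycerol, or up to sixteen at 0.5–1% detergent. Titrate lipid from zero, since proteins carry their own.
3. **Prewarm for 5 minutes at 30 °C.** Lipid exchange probably needs warmth to match rapid detergent capture.
4. Mix in equimolar cyclodextrin at once. An excess can strip lipid.
5. **Keep at 30 °C for 15 minutes, or 10 for 100 µl trials.** Longer, cooler incubation offers no advantage.
6. Spin at 100,000 × g for 20 minutes at 4 °C to clear aggregates, then run a cold, detergent-free column.
7. Check peak sharpness at 280 nm and turnover after resolubilisation, because heat tolerance varies. The temperature guidance comes from empty discs, so test an aliquot of each new protein.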